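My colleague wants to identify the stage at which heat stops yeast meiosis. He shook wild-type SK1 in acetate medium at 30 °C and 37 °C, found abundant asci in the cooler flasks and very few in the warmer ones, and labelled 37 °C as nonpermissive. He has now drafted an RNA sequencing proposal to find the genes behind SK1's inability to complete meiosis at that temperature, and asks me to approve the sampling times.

The premise needs checking first. SK1 can sporulate well at 37 °C on agar while nearly failing in liquid, so he risks describing a protocol-dependent failure as an intrinsic heat block. He should spread YPD-grown cells from three colonies on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, incubate plates at both temperatures for ten days, and count asci and complete tetrads. If the hot plates sporulate, meiosis is possible at 37 °C, and the proposal needs a different question before any RNA is collected.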